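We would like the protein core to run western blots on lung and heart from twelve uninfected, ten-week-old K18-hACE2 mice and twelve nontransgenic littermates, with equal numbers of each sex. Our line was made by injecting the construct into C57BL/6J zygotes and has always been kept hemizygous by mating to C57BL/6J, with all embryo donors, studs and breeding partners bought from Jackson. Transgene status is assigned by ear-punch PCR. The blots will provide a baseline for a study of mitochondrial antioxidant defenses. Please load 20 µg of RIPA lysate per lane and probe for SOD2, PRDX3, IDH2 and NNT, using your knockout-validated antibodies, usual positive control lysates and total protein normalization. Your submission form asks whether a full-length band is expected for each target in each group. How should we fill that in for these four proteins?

Twenty micrograms of lysate should be ample for these proteins in heart, where mitochondria fill roughly a third of each muscle cell. Lung has several times less mitochondrial material, so I would expect weaker bands there, but SOD2, PRDX3 and IDH2 are abundant enough to remain detectable. RIPA releases these matrix proteins well and should also extract an inner membrane protein such as NNT.

I see little reason for the transgene to remove any of them. The mice are uninfected, and even if the insertion had disrupted one of these genes, a hemizygote would keep the other copy. That might halve a band, but it would not ordinarily erase it. Sex could likewise affect intensity without changing what goes on the form.

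The background matters much more. Jackson's C57BL/6J mice are homozygous for a deletion of exons 7 through 11 of Nnt, which prevents them from making the full-length protein. A transgenic line can retain an intact allele from a hybrid founder or a cross to another substrain, but your donors, studs and breeding partners were all C57BL/6J from Jackson. I see no route by which one could have entered, so I am very confident that both the transgenic mice and their littermates lack full-length NNT. Your ear-punch PCR would not reveal this, since it only reports the transgene.

For your baseline, this means both groups lack one major source of the mitochondrial NADPH that supports peroxide removal, including by PRDX3. The littermate comparison remains fair, but it describes the transgene's effect in NNT-deficient animals. It also means that blank NNT lanes will only be interpretable beside a working positive control, and a routine mouse lysate could itself be from C57BL/6J.

I would enter yes for SOD2 and PRDX3, each at roughly 22 to 25 kDa, and for IDH2, at roughly 45 kDa, in both tissues and both groups. For NNT, at roughly 110 kDa, I would enter no throughout, give the C57BL/6J deletion as the reason, and ask that its positive control come from a source with intact Nnt, such as C57BL/6N heart.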